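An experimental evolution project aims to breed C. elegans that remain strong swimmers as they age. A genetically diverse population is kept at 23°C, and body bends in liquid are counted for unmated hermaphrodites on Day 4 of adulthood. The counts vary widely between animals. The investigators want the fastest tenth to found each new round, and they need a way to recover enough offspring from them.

A swimming score contributes to the next generation only if its owner reproduces. Hermaphrodites make a fixed supply of sperm before switching to oocytes, and most of it is spent by Day 4. The chosen swimmers therefore need males.

Sperm alone does not restore a youthful brood, however, so the next thing to improve is the yield per mated mother. Brief early exposure to FUdR can raise it, even though this DNA synthesis inhibitor is normally used to prevent hatching.

Together, these facts give the procedure. Apply 25 µM FUdR from 48 to 72 hours after egg preparation, then wash the animals onto seeded, drug-free plates. Score swimming at 144 hours and mate the best animals with Day 1 males.

The benefit has limited support and may differ between genetic backgrounds. First compare pulsed and untreated animals, each with and without males, counting viable offspring and the fraction that breed. Divide the offspring you need by the mean yield per hermaphrodite to estimate the minimum number to select.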